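Materials chosen to carry or separate a sample sometimes keep part of it. The direction of the error depends on where you then look.

In mapping protein-bound RNA, a nitrocellulose membrane is supposed to let unattached RNA through. Certain products retain some, by a mechanism nobody has established. Because the membrane is what gets imaged, binding reads high.

In bead assays of protein interactions, inhibitors called molecular tweezers can settle on the beads themselves. Their activity reads low, possibly because less inhibitor is free to work. The chemistry may differ, but neither support is a bystander.

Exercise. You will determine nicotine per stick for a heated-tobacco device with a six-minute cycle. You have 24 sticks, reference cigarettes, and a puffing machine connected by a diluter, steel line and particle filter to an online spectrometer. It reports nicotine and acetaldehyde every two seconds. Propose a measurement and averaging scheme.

Solution. Notice how much solid lies between source and detector. Anything lodging there goes uncounted. The line and filter stand where the membrane and beads stood, and nicotine, like the inhibitor, registers only while free. Expect any error to be downward.

You also need a fact that neither example supplies: the loss can increase over successive sticks, probably because condensate accumulates and takes up nicotine. Waiting for readings to settle then selects the worst data. The cigarettes cannot test this, since they may stay steady regardless.

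Base the yield on the earliest sticks. Starting with short, clean lines and a new filter, run ten and subtract acetaldehyde's peak time from nicotine's. Accept sticks from the first until just before this lag rises or yield falls. An increase beyond one two-second interval is a reasonable, untested limit. Spend the remaining sticks on runs of that length, cleaning before each, and average the run means.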